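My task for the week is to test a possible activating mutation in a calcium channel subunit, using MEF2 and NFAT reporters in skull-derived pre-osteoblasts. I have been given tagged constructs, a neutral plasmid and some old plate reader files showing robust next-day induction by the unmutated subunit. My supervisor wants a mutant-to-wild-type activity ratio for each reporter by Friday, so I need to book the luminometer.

The light comes from luciferase made while the transfected subunit piles up, and eventually more subunit stops adding signal. Overnight, that could squeeze a threefold ratio toward one, even with several signaling steps in between. So I'll book for 9 hours after transfection and use 100 ng apiece of effector and reporter in 24-well format. I'll normalize to same-hour neutral wells, divide mutant by wild type, and blot the tags for equal expression. That hour is only a starting estimate, so slightly later wells will tell me whether each reporter was still rising.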